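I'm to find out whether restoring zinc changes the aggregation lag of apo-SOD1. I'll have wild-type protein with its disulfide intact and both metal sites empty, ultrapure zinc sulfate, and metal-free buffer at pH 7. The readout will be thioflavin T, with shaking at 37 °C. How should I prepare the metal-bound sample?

Putting a metal back is a chemical treatment, and treatments can generate forms nobody intended. Digesting transfer RNA, for example, turns some modified uridines into a heavier product, probably during cleavage, so they get undercounted. SOD1 has its own version: copper reconstitution can oxidize cysteines despite full loading and activity, probably exaggerating protection. With copper I'd need a thiol assay and a cell-metalated or re-stripped control.

But that chemistry depends on a metal that shuttles electrons. Zinc stays Zn(II), and neither my protein nor my buffer brings copper along. Ordinary add-back suits these conditions.

I'll split the apo stock, give one half one zinc equivalent per chain and the other buffer, remove unbound metal, and measure occupancy. Then I'll compare lags and assign a reproducible difference to zinc.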